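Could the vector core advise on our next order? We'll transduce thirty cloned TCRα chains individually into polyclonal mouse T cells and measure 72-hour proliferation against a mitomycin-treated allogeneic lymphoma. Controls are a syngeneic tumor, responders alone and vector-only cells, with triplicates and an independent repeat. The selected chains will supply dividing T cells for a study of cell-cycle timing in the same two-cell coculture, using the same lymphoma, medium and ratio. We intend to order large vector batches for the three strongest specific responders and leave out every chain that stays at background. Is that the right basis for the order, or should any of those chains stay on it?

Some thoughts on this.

My first concern is whether a chain at background could be a real binder that this assay misses. Each introduced alpha chain pairs with many endogenous beta chains, so only a fraction of cells may acquire useful recognition. The lymphoma also supplies more than antigen: it may offer poor costimulation or release suppressive factors, so cells could recognize it, or even kill it, without dividing.

That would matter if the aim were to catalogue reactive receptors. Here, though, the aim is to obtain dividing cells against the same lymphoma, in the same medium and at the same ratio. A chain that needs added costimulation or cytokine would lack it in the timing study too, so its failure in the screen is relevant information.

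Next I consider the mitomycin. Residual drug can leak from stimulators and inhibit responders, but after normal washing this should be small, shared across chains, and hard to reconcile with strong responses in neighboring wells. Polyclonal T cells have their own alloreactivity, which the vector-only control measures. The syngeneic tumor and responders alone should expose self-reactivity or growth left over from activation for transduction. Uneven transduction could shuffle the ranking or hide a decent chain, but the independent repeat limits chance failures, and the study needs three working constructs rather than every possible one.

None of this gives me a reason to pay for a nonresponder. I am fairly confident the basis is right, because the screen measures the behavior needed under the conditions in which it will be used. I would order the three strongest reproducible, specific responders and leave off all the chains that stay at background.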